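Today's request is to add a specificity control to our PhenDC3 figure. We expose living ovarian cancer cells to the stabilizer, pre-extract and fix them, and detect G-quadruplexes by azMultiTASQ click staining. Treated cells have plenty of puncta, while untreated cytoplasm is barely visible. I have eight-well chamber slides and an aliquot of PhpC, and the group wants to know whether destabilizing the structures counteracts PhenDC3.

Most people would add PhpC to a PhenDC3 well and look for a drop. I could get no drop despite real suppression, because this stain can show more puncta after PhpC alone. Nuclei may gain about half, and cytoplasmic counts may more than quadruple. Support for that is slim, and other probes can go the opposite way, so every slide needs its own PhpC baseline.

I'll assign two wells each to vehicle (V), PhenDC3 (L), PhpC (P) and the pair (PL). PhpC goes in at 20 µM, a low effective dose of ligand follows an hour later, and incubation ends four hours after that. I'll outline faint cells by hand and tally nucleus and cytoplasm separately, with fixed thresholds and no nucleoli.

The figure will show L/V beside PL/P, with P/V separately. Provided L/V is convincingly above one, I'll test whether log[(PL/P)/(L/V)] is negative over independent experiments. Before claiming suppression, I'll verify that PhenDC3 also adds fewer puncta in absolute terms on the PhpC background, and that crowding hasn't capped the count.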